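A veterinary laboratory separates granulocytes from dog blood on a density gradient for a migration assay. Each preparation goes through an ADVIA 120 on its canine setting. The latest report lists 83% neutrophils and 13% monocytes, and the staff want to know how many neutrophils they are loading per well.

The analyser recognises neutrophils by myeloperoxidase, which isolation makes them release. If a fraction f consequently crosses into the monocyte gate, true counts N and M become N(1 − f) and M + fN. Since f is unknown, the report cannot recover either count. Their sum is unchanged, however, and the nuclear baso channel is unaffected. Therefore, neutrophils per well equal the baso total concentration × loaded volume × the neutrophil fraction from a stained cytospin. Evidence is thin, so check in dogs by comparing slide and printout.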